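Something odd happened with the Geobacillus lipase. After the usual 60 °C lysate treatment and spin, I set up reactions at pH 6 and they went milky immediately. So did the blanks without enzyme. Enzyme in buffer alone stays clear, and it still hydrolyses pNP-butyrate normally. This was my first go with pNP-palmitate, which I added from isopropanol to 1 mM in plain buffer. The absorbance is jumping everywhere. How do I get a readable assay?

The milkiness is pNP-palmitate coming out of solution, as your enzyme-free blanks show. It is far less soluble than the butyrate and needs detergent. Your enzyme prep is fine.

1. Make 10 mM substrate in isopropanol, warming until dissolved.
2. Prepare buffer containing 0.5% Triton X-100 and 0.1% gum arabic. Skip the deoxycholate found in many recipes, since it can gel or precipitate at pH 6.
3. Warm the buffer to about 40 °C and add the stock dropwise while vortexing, to 0.25 mM. Make this fresh each day.
4. Check that a blank reads steadily for five minutes at assay temperature, then start with enzyme. Triton itself clouds around 65 °C, so begin at 50 °C or below.

At pH 6, less than a tenth of the p-nitrophenol is yellow, so the 405 nm signal will be weak. Either read continuously at 348 nm, where absorbance is independent of pH, or mix timed samples with excess cold 1 M Tris at pH 8.5 and read immediately at 405 nm. Treat blanks and p-nitrophenol standards identically.

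If haze persists, halve the substrate or raise Triton to 1%, checking with pNP-butyrate that the enzyme tolerates it. If you don't specifically need a long chain, pNP-octanoate is much easier to handle.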